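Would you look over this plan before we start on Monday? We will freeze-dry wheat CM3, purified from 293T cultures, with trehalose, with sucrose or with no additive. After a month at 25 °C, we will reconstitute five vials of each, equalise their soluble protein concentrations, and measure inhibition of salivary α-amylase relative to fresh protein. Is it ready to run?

Uneven recovery from the vials won't confound potency, because you equalise the protein. I am more concerned that the readout is inherited from the natural material. A single engineered subunit need not retain that material's activity, perhaps because it lacks partners or is processed differently.

Your fresh CM3 will probably give no inhibition, so you would be dividing by noise and could not tell which additive protects it. Human-cell CM3 can lack activity against both amylase and trypsin, as can several wheat inhibitors from Pichia.

Change to α-glucosidase, the best-supported target for your protein, though the support is slim. Before drying anything, titrate fresh CM3 against about 0.1 U/mL yeast enzyme in 100 mM phosphate, pH 6.8, using p-nitrophenyl-α-D-glucopyranoside. CM3 and acarbose should inhibit, and a mock purification should not. Your sugars can interfere with this enzyme, so remove them from reconstituted samples by buffer exchange before equalising the protein and comparing IC50 values.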